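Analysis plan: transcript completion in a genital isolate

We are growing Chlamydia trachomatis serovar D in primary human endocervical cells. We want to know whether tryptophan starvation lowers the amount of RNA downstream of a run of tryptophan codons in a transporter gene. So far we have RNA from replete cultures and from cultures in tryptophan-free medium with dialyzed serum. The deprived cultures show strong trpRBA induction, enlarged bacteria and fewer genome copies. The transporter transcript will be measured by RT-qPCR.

The existing samples cannot support a negative conclusion. Medium withdrawal can induce trpRBA about 100-fold and cause persistence without producing polarity, the loss of downstream RNA, even in the responsive gene ytgCR. Residual host tryptophan probably keeps enough tRNA charged, although this is inferred. We will therefore add harsher treatments and a control for polarity itself.

1. **Treatments.** We will compare replete medium, tryptophan-free medium with vehicle, and tryptophan-free medium with 120 µM indolmycin, initially from 8 to 28 hours after infection. Indolmycin blocks tryptophanyl-tRNA charging, and tryptophan competes with it.
2. **Confirmation.** Another arm will receive interferon-gamma to make the host degrade tryptophan. We will titrate dose and timing, starting from the HEp-2 dose of 0.5 ng/mL.
3. **Measurement.** Amplicons within the gene will flank the codons, using primers with 95–105% efficiency. We will compare the 3′:5′ ratio, 2^(Ct5′ − Ct3′), between arms.
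4. **Acceptance.** A negative result counts only if ytgD:ytgA falls relative to controls, where ytgD is normally already at least fivefold lower. We will retain indolmycin regardless, since polarity across an operon does not guarantee it within a gene.
5. **Specificity.** We will run similarly spaced amplicons in tryptophan-free groEL_1 and in ompA, which lacks consecutive tryptophan codons. Long exposure may polarize ompA, so a pilot will identify the shortest treatment that shifts the positive control.
6. **Rho involvement.** Parallel wells will receive 25 µg/mL bicyclomycin for the final four hours. Restored ytgD:ytgA will confirm drug activity, but failure to rescue our target will not exclude termination.

An unchanged ratio after withdrawal alone will be reported as "no polarity detected under medium-only limitation." Evidence for the treatment difference is limited to one serovar L2 gene, with no established severity threshold, so our pilot will include ytgCR. Ratios cannot distinguish termination from decay, and implicating the codons would require mutating them.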